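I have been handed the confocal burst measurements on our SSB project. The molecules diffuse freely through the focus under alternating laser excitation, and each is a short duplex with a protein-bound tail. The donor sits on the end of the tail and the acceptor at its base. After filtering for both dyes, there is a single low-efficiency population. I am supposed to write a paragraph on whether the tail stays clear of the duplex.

My acceptor watches just one spot. If the tail lands a little farther along the helix, or on its far side, those bursts could still fall in the low peak. With E = 1/[1 + (r/R0)^6] and a Förster radius R0 near 5.4 nm, about 2 nm of separation r makes the difference between 0.4 and 0.9. Collecting more bursts will not fix that geometry.

What I need most is two more samples, with the donor unchanged and the acceptor roughly four and eight base pairs into the duplex. I will run all three in the same buffer, each with and without protein, because their baselines will differ. Then I will compare the fraction of high-efficiency bursts. Whichever position reaches highest roughly marks the closest approach, and it need not be the deepest.

Millisecond bursts cannot time slow visits, so I would immobilize any promising construct and check that excursions survive protein washout. For now, my paragraph can say that no close approach to the base was detected and that looping elsewhere remains open.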